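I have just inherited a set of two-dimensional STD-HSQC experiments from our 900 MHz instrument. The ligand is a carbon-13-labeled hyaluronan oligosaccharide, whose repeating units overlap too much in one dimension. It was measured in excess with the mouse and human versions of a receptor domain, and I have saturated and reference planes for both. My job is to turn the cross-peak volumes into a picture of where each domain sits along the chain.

A cross-peak has to survive in the reference plane before it can show any STD. Exchange with the bound state can broaden the contacting protons out of existence, even with ligand in large excess. My high field raises that risk, and broad signals also decay during the HSQC transfer delays. Automatic peak picking would simply skip them.

I therefore need a free-ligand HSQC with identical buffer, field and temperature. I will take my peak list from that and check each peak's width and height in both off-resonance planes, backed by unfiltered proton spectra. Anything broad in the free ligand stays undetermined.

If a domain selectively wipes out peaks, it gets no percentage map. I will color those positions as probably involved, STD unmeasurable, and give a second color to surviving STD peaks. Both colors count toward the binding region, and the species comparison becomes qualitative. A domain without such broadening gets the usual normalized (I_off − I_on)/I_off.

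Since I would only be inferring exchange, I will also add more ligand and look for narrowing.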